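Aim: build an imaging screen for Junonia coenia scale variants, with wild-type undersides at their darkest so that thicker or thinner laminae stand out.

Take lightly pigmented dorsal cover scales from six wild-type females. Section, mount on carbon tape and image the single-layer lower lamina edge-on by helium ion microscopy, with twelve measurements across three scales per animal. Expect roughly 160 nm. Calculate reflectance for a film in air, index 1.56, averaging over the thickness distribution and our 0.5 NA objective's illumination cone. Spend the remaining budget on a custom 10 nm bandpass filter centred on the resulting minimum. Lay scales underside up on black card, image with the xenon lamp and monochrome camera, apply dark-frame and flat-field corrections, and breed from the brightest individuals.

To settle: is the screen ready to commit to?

A film 160 nm thick with index 1.56 has a reflectance minimum near 500 nm at normal incidence, moving to roughly 485 nm over your illumination cone. Imaging pale scales underside up on black card makes the single-film model a reasonable approximation. Ridges and pigment will add background or reduce contrast, and both thicker and thinner laminae will brighten, but detecting both is your stated aim.

The harder question is whether the lamina you measure is in the same state as the one you screen. In the helium ion microscope it sits in high vacuum, loses absorbed water, and then receives a beam that can shrink a thin organic edge. Under your objective it sits in room air, where cuticle holds moisture. The scale is already dead and fairly dry, so I would expect a modest difference, but its size is unknown. Repeated measurements cannot average away a shared bias, and neither can averaging the model over their distribution.

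Even a modest difference matters here. As a rough estimate, each nanometre of thickness moves the minimum by 3 nm, so an error of 3 to 5 percent displaces it by 15 to 25 nm, more than your filter's whole bandwidth. Section tilt and the assumed index add further uncertainty. If the lamina is thicker in air, the filter will sit on the short-wavelength side of the true minimum. Moderately thinner variants would then look as dark as wild type or darker, and breeding from the brightest would favour thicker ones. Dark-frame and flat-field corrections cannot repair that.

I would make one change before committing the budget. Measure reflectance spectra from intact wild-type undersides, using a borrowed spectrometer with your objective, black card and screening humidity, and centre the filter on that observed minimum. I am unsure how large the shift will be, but fairly confident that the risk is too great to order from the calculation alone.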